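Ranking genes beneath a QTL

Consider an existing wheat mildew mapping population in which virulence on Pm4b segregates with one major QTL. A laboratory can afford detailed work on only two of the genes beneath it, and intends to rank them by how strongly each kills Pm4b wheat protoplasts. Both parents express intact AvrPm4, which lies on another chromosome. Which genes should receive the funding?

A ranking based on killing would overlook SvrPm4, the suppressor to which natural Pm4 virulence mainly maps. It causes no death with Pm4b alone, although one virulent isolate's allele reduces death triggered by AvrPm4.

Establish killing by Pm4b plus AvrPm4, then test both parental alleles of every gene with that pair and with Pm4b alone, holding DNA constant with GUS plasmid. Protection in protoplasts supports a role during infection without proving it. Fund first the genes whose virulent allele reduces AvrPm4-triggered death and whose avirulent allele does not.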